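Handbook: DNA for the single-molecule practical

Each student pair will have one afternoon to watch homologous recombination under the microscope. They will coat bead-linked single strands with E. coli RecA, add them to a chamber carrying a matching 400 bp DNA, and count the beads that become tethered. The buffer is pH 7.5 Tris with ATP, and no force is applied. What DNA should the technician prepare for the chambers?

Prepare a target with 35–40 unpaired nucleotides at both ends of its anchored strand. An ordinary blunt PCR product is easier to make, but practical experience suggests that students would see hardly any stable tethers with it at this pH.

1. Make the 5′-digoxigenin anchor complementary to the 5′-biotin invading strand, including both tails, as capture requires homology. Design a shorter outgoing strand to cover its middle.
2. Amplify each strand with the opposite primer 5′-phosphorylated, which marks the unwanted strand for digestion. Treat 10 µg with 50 U lambda exonuclease in 100 µL for 3–4 hours at 37°C.
3. Gel-purify, anneal anchor and outgoing strands, and purify again to remove unpaired anchors, which could catch beads without RecA.
4. Apply below 1 nM to BSA-blocked anti-digoxigenin glass to keep targets well separated.
5. Have students record for 15 minutes and wash without RecA or nucleotide to remove transient binders. Tell them to expect roughly 10–20% of encounters longer than 200 ms to survive, against 1–3% without RecA.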